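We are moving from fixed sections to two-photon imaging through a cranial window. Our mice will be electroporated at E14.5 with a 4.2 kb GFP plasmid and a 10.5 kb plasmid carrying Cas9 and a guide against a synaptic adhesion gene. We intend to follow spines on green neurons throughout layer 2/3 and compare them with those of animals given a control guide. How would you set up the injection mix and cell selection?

Each green neuron in your stacks traces back to a cell that DNA reached during the pulses. Small, supercoiled plasmids apparently move farther into the embryonic wall, entering older cells already on their way out. Large plasmids mostly enter ventricular-surface cells, whose later-born daughters finish nearest the pia. Your deepest green neurons may therefore lack Cas9, although a dilution argument would make them the safest choice. Including them could weaken the apparent phenotype under any microscope.

The main fix is to enlarge the GFP plasmid to roughly 10.5 kb with inert DNA. Run all preparations uncut and choose similarly supercoiled stocks. Then mix equimolar amounts, totaling no more than about 4 µg/µL. Adjusting concentrations alone will leave the difference in reach.

Penetration is inferred from expression, so validate the mix before implanting windows. Stain pilot sections for Cas9, and plot the fraction of green cells that are positive against distance from the pia for each animal. Sample throughout the layer only if that fraction stays high at every depth.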